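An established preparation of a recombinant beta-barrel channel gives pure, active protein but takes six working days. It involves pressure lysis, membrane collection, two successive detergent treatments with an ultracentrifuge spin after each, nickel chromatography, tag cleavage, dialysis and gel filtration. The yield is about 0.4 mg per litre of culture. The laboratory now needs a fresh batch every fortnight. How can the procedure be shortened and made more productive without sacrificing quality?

I would aim for three to four days by removing steps, testing each change on a split batch.

1. Replace the two detergent treatments with one extraction of total membranes, saving a spin and its losses. If the first uses sarkosyl, omitting it may also raise yield, since it can leave some recombinant porins insoluble in the second detergent. Restore the first treatment if purity suffers.
2. Leave the tag on if activity permits. Otherwise, cleave overnight during dialysis or on the resin. Recheck cleavage if you change detergent, as SB3-14 can inactivate TEV protease.
3. Drop separate dialysis, since gel filtration exchanges the buffer.
4. Grow several batches together and store the membranes at minus 80 °C.
5. Try autoinduction or rich medium at 20 to 25 °C for more biomass, and blot each fraction to locate losses.

Compare purity, gel filtration profile and specific activity with the established preparation. Also test flash-frozen aliquots, since one large batch might then replace several fortnightly ones.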